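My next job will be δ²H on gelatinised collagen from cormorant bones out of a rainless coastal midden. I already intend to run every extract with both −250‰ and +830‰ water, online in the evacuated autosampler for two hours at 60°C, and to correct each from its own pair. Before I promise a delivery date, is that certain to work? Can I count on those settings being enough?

Measuring each pair is the right approach, but the settings aren't guaranteed. Ancient bird collagen from such dry ground shows about 6% exchange with this procedure, far short of the textbook 17–25%. That would put my pairs roughly 65‰ apart. However, experience differs between laboratories, and it remains unproven that two hours reaches every site able to exchange.

So I'll schedule a check first. Three extracts will go through in replicate as planned, and again for longer, with the same final drying and no contact with air. I'll get f by dividing each pair's separation by 1080α, recording which fractionation factor α I use. For the light aliquot, the exchanged hydrogen has δex = 750α − 1000, and my result is (δtotal − f × δex) / (1 − f).

If longer exposure raises f, my first move will be to extend it for birds and standards alike until f stops changing. If both f and the corrected values match within error, I'll commit to two hours and use the fractions I measure.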